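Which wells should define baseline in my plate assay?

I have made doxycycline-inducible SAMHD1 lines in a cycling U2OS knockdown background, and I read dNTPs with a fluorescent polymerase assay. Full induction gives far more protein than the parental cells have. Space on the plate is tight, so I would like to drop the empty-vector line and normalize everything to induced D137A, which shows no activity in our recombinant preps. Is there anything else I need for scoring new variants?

Keep the empty vector, and add a D207N line induced to the same protein level as your others. D207N disables catalysis itself, which makes it the appropriate null. D137A impairs allosteric activation, and such mutants can work partially in overexpressing cells despite looking dead in a tube. I would expect its pools to land between vector and wild type. Using it as baseline could make partly active variants look inactive.

Give every line doxycycline, and score each dNTP as R = (vector − variant) / (vector − wild type), with error bars from independent inductions. Compare each variant with both references. D207N should come out near zero, while one means full wild-type depletion. Do not read R as a percentage of turnover rate.

Labs have had mixed results here, so run a trial plate to locate D137A in your system. If it depletes, dial down the doxycycline and try a knockout background to probe whether abundance or leftover endogenous protein helps it. Check the ranking by LC-MS/MS too.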